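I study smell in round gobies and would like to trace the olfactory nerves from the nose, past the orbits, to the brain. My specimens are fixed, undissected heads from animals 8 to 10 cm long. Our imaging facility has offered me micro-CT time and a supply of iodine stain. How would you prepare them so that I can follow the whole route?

Take out both lenses before the heads touch iodine. Through a short slit at each cornea's rim, snip the lens attachments and ease the lens free, keeping the eye cup in position. Otherwise the lenses load with iodine and harden the beam, potentially throwing dark bands across the very nerves you want.

Leave the cranium intact, because stain refreshed daily reaches the brain of such small fish within days. Support for this comes from preliminary brain imaging, so scan one goby at every solution change and confirm that its nerves become traceable throughout.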